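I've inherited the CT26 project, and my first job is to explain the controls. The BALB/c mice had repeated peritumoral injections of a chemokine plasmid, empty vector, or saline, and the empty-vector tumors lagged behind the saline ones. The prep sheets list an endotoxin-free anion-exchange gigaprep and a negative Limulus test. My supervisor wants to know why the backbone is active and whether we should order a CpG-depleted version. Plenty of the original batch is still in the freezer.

What does that negative test really tell me? It says little about other bacterial immunostimulants that might come off the column. Triton X-114 extraction can largely abolish empty-vector activity while leaving every CpG in place, so I should try it before buying a backbone.

I'll split the batch and leave half alone. Using endotoxin-free reagents, I'll adjust the rest to 0.8 mg/ml in TE, add pH 5.2 sodium acetate to 0.3 M, and vortex in 0.03 volumes of TE-equilibrated detergent. It needs 15 minutes on ice, ten at 37°C, and two at 400 × g. I must spin at room temperature or the phases will remix. I'll take the top layer through two more rounds, then precipitate with isopropanol, wash, and redissolve.

Another Limulus test can't settle this, and the evidence for extraction comes from only one lab. I need growth curves for both halves beside PBS, with equal doses and supercoiled fractions. If the lag vanishes, contamination is likeliest, and I'll extract the chemokine plasmid too. If it stays, I'll investigate DNA sensing.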